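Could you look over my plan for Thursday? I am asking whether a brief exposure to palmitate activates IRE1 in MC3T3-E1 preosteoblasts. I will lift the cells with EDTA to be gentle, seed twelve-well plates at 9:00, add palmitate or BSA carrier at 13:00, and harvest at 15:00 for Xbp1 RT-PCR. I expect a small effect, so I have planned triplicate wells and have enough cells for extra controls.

Your 15:00 harvest falls six hours after seeding, just when splicing caused by replating peaks in this line. Expect an obvious spliced band even with carrier alone. EDTA will not prevent it, because it accompanies cell spreading. That background could mask your small effect, and subtracting it may mislead as splicing approaches saturation.

Move seeding to Wednesday at 9:00, since splicing is back at baseline by 24 hours. Use one type of plate, record the seeding time, and allow for daily doubling so that the cells remain subconfluent. Also set up a sparse culture on Tuesday afternoon and leave it alone as a roughly 48-hour reference.

On Thursday, start a positive control with 2 mM DTT at 9:00, add palmitate or carrier at 13:00, and collect everything at 15:00. Amplify across the 26-nucleotide intron and calculate spliced intensity divided by spliced plus unspliced intensity. Report the carrier fraction as well as the fold change. If carrier wells exceed the reference, repeat with a longer recovery.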